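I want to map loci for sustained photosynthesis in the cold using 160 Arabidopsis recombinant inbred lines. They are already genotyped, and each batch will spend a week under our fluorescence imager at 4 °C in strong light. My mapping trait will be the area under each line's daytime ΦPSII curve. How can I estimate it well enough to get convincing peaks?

Most people would first sharpen the integral by imaging every few minutes. However, saturating pulses that frequent can substantially inhibit chilled plants while adding few photons, so your peaks could reflect pulse tolerance.

Measure ΦPSII = (Fm′ − F′)/Fm′ every 60 minutes and integrate each day by the trapezoidal rule. Keep any daytime darkness near two minutes, as more can add stress.

That interval is provisional. Before mapping, run both parents for the week, measured either hourly or only before dawn. Widen the spacing if hourly measurement lowers daily Fv/Fm or a single final ΦPSII reading.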